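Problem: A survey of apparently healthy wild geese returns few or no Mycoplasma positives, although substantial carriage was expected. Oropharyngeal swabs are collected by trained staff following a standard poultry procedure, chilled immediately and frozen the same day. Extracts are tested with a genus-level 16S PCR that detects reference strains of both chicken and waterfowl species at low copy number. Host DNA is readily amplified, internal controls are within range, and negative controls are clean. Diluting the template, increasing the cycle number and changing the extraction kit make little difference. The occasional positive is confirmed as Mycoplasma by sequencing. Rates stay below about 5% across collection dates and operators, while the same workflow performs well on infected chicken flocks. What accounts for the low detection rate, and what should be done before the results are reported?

The likeliest explanation is that the wrong site is being swabbed. The standard poultry procedure targets respiratory species such as M. gallisepticum, whereas the mycoplasmas typical of geese (M. anserisalpingitidis, M. anseris and M. cloacale) mainly inhabit the cloaca and genital tract. Cloacal carriage is common in healthy wild geese as well as farmed ones, and even a good oropharyngeal swab can miss most carriers. Your controls and troubleshooting argue strongly against a laboratory fault, and success in chickens does not validate the sampling site for geese.

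The size of the gap may vary with species and population, so test this by taking paired oropharyngeal and cloacal swabs from 30 to 50 birds, adding phallus swabs from males where practical. Rotate the swab against the cloacal mucosa rather than just collecting faeces, and process each site separately through the existing workflow. Keep the inhibition control, since cloacal extracts are dirtier, and sequence a selection of positives because genus primers can amplify other gut bacteria. A clear excess of cloacal positives would settle it. If cloacal swabs were banked for avian influenza surveillance, testing those is the quickest first step.

If both sites are mostly negative, consider the birds and the season. Shedding can be intermittent and may be easier to detect during breeding, so compare results by age and sex, sample breeding adults, and test genital tissue from any available carcasses. If those are also negative, carriage may really be low in this population.

Hold off on reporting the current figure as prevalence of carriage. If the paired study confirms a site effect, repeat the survey with cloacal swabs, and report rates separately for each host species and site. If resampling is impossible, report the result as an oropharyngeal detection rate with a confidence interval, and state that cloacal and genital carriage was not assessed and overall carriage may be considerably higher.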